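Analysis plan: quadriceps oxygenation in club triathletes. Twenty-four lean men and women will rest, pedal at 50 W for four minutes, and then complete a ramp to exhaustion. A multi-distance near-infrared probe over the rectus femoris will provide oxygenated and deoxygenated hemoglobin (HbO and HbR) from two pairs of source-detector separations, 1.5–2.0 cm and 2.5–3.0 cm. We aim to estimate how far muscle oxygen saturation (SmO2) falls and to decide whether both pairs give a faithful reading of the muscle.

The primary test will be whether each athlete's fall depends on the fat beneath the probe. Agreement between pairs cannot answer our question. The instrument uses the slope of log amplitude against distance, which largely cancels a thin absorber such as skin pigment. A few millimetres of fat, however, lie inside the volume that both pairs sample. Fat resembles muscle in saturation at rest but changes less during exercise, so both pairs can show similarly blunted falls.

1. We will measure adipose thickness at the probe site in every athlete, however lean.
2. For each pair, we will calculate total hemoglobin, HbT = HbO + HbR, which includes myoglobin, and SmO2 = 100 × HbO/HbT.
3. We will define the fall as SmO2 at 50 W minus SmO2 at exhaustion. Rest is a poorer baseline because starting to pedal may alter tissue geometry as well as blood flow.
4. We will calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive value will suggest layering even if the saturations match.
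5. For each pair, we will plot and fit fall = a + b × thickness and report b with its 95% confidence interval. We will examine whether sex or fitness could explain any association.

A negative slope that survives those checks will support dilution by fat. In that case we will describe the falls as probably attenuated and include thickness in comparisons between athletes. A flat slope will be treated as inconclusive if its interval is wide or the thickness range is narrow. Wherever thickness is missing, we will state that fat's contribution is unknown.

Matching pairs will be reported only as showing that the choice between these separations mattered little. The evidence for this approach is limited and correlational, and we have no muscle-only reference, so we will estimate neither the absolute error nor a correction factor.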